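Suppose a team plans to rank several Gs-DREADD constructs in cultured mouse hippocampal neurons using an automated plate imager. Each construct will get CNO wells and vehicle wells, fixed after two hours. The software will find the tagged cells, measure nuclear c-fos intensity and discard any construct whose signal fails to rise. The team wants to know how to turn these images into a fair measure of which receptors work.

The imager records the end of a chain: receptor, cAMP, CREB phosphorylation, Fos transcription, protein. If the later links need extra input, a working receptor could score zero. In mouse AgRP neurons, Gs-DREADD activation does raise phosphorylated CREB (pCREB) without detectable c-fos induction at two hours. A flat c-fos signal therefore cannot establish failure, and cultured neurons require their own check.

Pilot both stains, with pCREB as first choice, comparing CNO with vehicle and including reporter-only wells given CNO. Rank the constructs on a marker that demonstrably responds, and switch off automatic rejection by c-fos.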